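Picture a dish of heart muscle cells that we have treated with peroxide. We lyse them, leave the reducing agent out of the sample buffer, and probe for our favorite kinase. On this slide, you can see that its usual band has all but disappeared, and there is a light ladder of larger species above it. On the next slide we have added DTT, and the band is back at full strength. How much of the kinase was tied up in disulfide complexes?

Many of you will say nearly all of it. But a Western reports antibody binding. If oxidation reversibly hides the epitope, most of the kinase could be sitting right there in that blank patch of membrane. DTT in the tube would bring the band back either way.

So change the order. Block free thiols before lysis, run the non-reducing gel, and only then reduce. Cut out the lane and soak it in DTT, starting with 500 millimolar at 65 degrees Celsius for fifteen minutes, and titrate until you recover no more signal. Lay it across a second gel, add reducing buffer, run, and blot. We call this a diagonal gel.

Kinase that was monomeric all along lands on the diagonal. Call that D. Kinase freed from complexes lands at the same height, off to the side. Sum those spots, keeping exposures unsaturated and comparable, and call that C. Your answer is roughly C divided by the sum of C and D.

I say roughly because big complexes enter gels poorly. And the case for masking rests on one protein, so run this gel before assuming either answer for yours.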